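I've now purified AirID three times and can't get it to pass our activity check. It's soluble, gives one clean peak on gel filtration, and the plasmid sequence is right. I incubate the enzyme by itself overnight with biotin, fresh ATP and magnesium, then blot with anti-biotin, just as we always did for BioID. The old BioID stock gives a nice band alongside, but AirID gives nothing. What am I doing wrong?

Probably nothing is wrong with your protein. Your check measures self-biotinylation, and unlike BioID, unfused AirID normally gives no detectable band at its own size even when active. Self-labelling depends on the enzyme having accessible lysines in the right places as well as on making reactive biotinyl-AMP. AirID may lack those lysines, though the cause is uncertain. An enzyme-only blot can't tell you whether it works, so I wouldn't purify a fourth batch until you have given it something else to label.

The quickest test is an AviTag fusion protein that hasn't already been biotinylated. Try 1 µM AirID, 5 to 10 µM substrate, 50 µM biotin, 1 mM ATP and 5 mM magnesium chloride at pH 7.5 to 8, with about 50 mM salt. Incubate at 30 to 37 °C and sample at one hour, three hours and overnight. Include reactions without enzyme and without ATP, plus your BioID stock as a positive control. The sample without enzyme matters because E. coli partly biotinylates AviTag during expression. Choose a substrate that runs well clear of AirID (about 35 kDa plus tags), and block with BSA rather than milk.

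An increase in substrate signal that needs both enzyme and ATP shows that the prep is catalytically active, even if the AirID position stays blank. It doesn't establish proximity labelling, so for that, use AirID fused to one member of a known binding pair and look for biotin on the partner, with a nonbinding protein as the control. The fusion itself may also become labelled. Rapamycin-induced FKBP and FRB binding is convenient because you can simply omit the drug. Unfused AirID mixed with BSA is a poor substitute, as nothing holds the two together.

If BioID labels the AviTag substrate and AirID doesn't, then suspect the prep. Desalt it into fresh reaction buffer, since high salt inhibits BirA enzymes and EDTA removes the magnesium, and test a fresh aliquot alongside one with any bulky tag cleaved off. Should it pass, make substrate labelling your routine check and keep aliquots of that batch at -80 °C as the reference.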